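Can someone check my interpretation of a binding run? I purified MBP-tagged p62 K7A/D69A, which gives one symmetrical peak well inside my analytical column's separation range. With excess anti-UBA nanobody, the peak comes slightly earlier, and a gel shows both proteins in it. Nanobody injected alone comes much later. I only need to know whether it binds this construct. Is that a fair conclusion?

Best answer: Yes. The complication with UBA nanobodies arises when p62 starts as a PB1-dependent polymer, because binding can break up that assembly and send the complex later despite its added mass. Your construct carries K7A/D69A, so that polymerization is already disabled. The ordinary reading applies: bound nanobody makes the particle somewhat larger, and it elutes somewhat earlier. Finding both proteins in the shifted peak, well ahead of free nanobody, supports complex formation. Report that it binds this construct, and pool the shifted fractions if you need the complex.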